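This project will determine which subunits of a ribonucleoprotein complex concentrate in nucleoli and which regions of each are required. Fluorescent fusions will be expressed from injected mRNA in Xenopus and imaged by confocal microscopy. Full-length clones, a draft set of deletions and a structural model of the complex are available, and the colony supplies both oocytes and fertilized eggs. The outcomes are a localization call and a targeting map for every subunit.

Choice of cells. This decision will be made separately for each subunit, before mapping begins. Using oocytes throughout would measure only the ability to join preassembled nucleoli, which true residents can lack. Among box H/ACA proteins, Gar1 and Nhp2 accumulate there, but Dkc1 and Nop10 do not detectably, probably because their sites are filled and turn over slowly. Any subunit of a stable, early-assembling core will therefore be piloted in both oocytes and embryos. Work on dyskerin will begin in embryos, where it accumulates.

Pilot. Full-length fusions will be tested beside a fibrillarin control. Stage V–VI oocytes will receive about 1 ng of mRNA, and nuclei will be isolated under oil after one to three days. Where soluble fluorescence obscures nucleoli, additional nuclei will be viewed after 20 minutes in oocyte Ringer's solution. Embryos will receive 100–500 pg at the one- or two-cell stage, adjusted to the lowest clearly visible dose, and will be imaged about a day later, after gastrulation.

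Measurement. Enrichment is nucleolar divided by nucleoplasmic intensity, both background-subtracted, in unwashed nuclei only. Values near or below one count as no enrichment.

Decision rule. An intact, nuclear fusion that fails in oocytes while the control works will go unchanged into embryos before any retagging or dose increase. No mutant will be scored in cells where its full-length parent is unenriched.

Mapping. Partner-binding sites and disordered regions will be altered separately, with deletions checked against the structural model to spare those sites. Unenriched mutants will be given a red tag and an anti-GFP nanobody to test whether GFP-fibrillarin can draw them into the compartment.

Limits. The oocyte failures are qualitative, slow exchange is an inference, and success in embryos is known for dyskerin but not other core subunits. The pilot therefore governs each choice. Readily exchanging subunits may stay in oocytes, although endogenous protein could mask a deletion's effect.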